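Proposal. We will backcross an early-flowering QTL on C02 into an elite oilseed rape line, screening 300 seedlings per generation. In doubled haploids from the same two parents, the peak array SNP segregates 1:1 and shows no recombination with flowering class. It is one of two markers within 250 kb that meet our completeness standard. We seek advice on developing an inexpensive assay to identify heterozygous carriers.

Review. Recombination between marker and trait is the customary objection, but their cosegregation in this cross makes it a minor one. My concern is the transfer of a genotype from one chemistry to another in a duplicated genome. What one method calls a second allele may be signal from a related locus, exposed when the intended locus is missing. A more selective method would see nothing there.

Should the donor lack this C02 segment, a C-specific assay would detect only the elite allele in heterozygotes, and you would discard the carriers. Your SNP does not exclude this. In oilseed rape, a marker can differ between parents and segregate 1:1 inside a segment that one has lost, probably because the probe reads the A homoeologue.

Please establish which copies each parent has before choosing an assay. Retrieve the excluded markers and look, in physical order, for joint failures in one parent and the same half of the doubled haploids. Sanger sequence a parental amplicon shared by A and C that covers distinguishing bases. Double peaks in both parents support ordinary SNP conversion. If one gives only A peaks, locate the borders with about tenfold long-read coverage, and confirm both by PCR and sequencing. Base the screen on a junction, and validate it on known heterozygotes.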